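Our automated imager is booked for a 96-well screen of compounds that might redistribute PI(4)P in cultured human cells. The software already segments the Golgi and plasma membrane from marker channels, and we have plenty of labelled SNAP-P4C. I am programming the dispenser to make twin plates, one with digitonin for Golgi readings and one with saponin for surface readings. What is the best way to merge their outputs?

Drop the digitonin twin. Only antibody staining calls for that split, whereas your probe reports surface, Golgi and endosomes from the same well. Twin plates double the work and lose per-cell ratios.

Program warm fixation in 4% paraformaldehyde with 0.2% glutaraldehyde, then a quench. With plates on ice, dispense 0.5% saponin, 5% BSA and 500 nM probe together. After 45–60 minutes, wash cold and post-fix. Extract both intensities from every cell. Quantitative validation is limited, so include GSK-A1 and PI4KIIIβ-IN-10 wells, which should mainly lose surface and Golgi signal respectively.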